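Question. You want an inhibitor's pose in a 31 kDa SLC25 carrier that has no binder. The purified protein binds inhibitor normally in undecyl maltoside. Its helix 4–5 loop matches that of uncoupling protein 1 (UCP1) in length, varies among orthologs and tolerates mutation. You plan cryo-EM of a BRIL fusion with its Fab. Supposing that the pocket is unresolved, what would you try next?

Model answer. Detergent damage is the obvious worry, but normal binding argues against it.

More relevant is that the images are aligned on something attached to the object of interest. If the attachment bends, averaging sharpens the marker and smears the object. Here the marker is BRIL with its Fab, and even junctions predicted to be continuous helices can flex. That is probably what obscures the pocket, so further fusions could consume months without revealing the pose.

I would borrow an epitope instead. A published nanobody binds the helix 4–5 loop of UCP1. Superpose that complex on a model of the carrier and transplant the segment, about 20 residues, crossing over where the backbones agree, in register and without linkers. Recreate the neighbouring residues that support the loop or touch the nanobody.

Give the nanobody the framework residues that the universal anti-nanobody Fab, NabFab, recognises. Add NabFab and its elbow-stiffening nanobody, and confirm that all four proteins coelute. This can resolve side chains, though the evidence comes from one carrier. Before collecting, check that expression, transport and inhibitor binding match wild type.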